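Inside drug-treated fat cells, the very metabolite that reproduces the drug's effect can become scarcer. Possibly the cells export it, and the medium dilutes it almost out of sight. Chase only the biggest increases and you miss it. What a cell contains depends on what leaves as well as what is supplied.

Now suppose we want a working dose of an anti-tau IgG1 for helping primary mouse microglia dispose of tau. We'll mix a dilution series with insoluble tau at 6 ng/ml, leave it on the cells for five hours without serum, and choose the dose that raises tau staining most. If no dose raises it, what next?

Again we are hunting for an increase in a pool with an outlet, and a wider outlet can drain the pool however well it fills. Tau corresponds to our metabolite, so we might discard a dose that works. But here the exit is probably lysosomal digestion, so we can't count on finding the missing material in the medium.

In these cultures, Fc-competent IgG1 can cut staining to about 0.3–0.7 of control. Deny it Fcγ receptors and staining reaches about double control. So look for the dose that lowers tau. Cover 0.01–10 µg/ml in three preparations, comparing spot area per viable cell with matched isotype. Then run an effectorless variant at your chosen dose. It binds tau identically, so a rebound would argue against simple masking of the stain.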